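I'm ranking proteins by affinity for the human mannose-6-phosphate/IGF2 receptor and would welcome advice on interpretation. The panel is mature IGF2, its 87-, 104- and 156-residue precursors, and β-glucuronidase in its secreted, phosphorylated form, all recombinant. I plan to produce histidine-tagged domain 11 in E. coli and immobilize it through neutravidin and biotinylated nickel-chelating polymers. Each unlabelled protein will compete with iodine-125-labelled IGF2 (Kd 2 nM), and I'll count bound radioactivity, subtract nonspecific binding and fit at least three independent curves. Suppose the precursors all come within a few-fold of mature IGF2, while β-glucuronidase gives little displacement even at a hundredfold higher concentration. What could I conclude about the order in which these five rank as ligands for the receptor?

Your assay was built around IGF2, and it relies on two things: the isolated fragment must contain each ligand's binding site, and binding there must exclude the tracer. Domain 11 is the main IGF2-binding site, and the precursors contain the mature IGF2 sequence, so those four proteins meet both conditions.

β-Glucuronidase meets neither. It binds through mannose-6-phosphate on its glycans, which is recognised chiefly by domains 3 and 9, with further carbohydrate sites in domains 5 and 15. Your construct has none of these. Little displacement is therefore what you would see even with an excellent ligand, and the phosphorylated enzyme is known to bind the intact receptor with roughly nanomolar affinity, helped by multivalent contacts. It could rival or exceed IGF2 while looking inactive in your wells.

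A smaller concern is that domain 11 alone lacks the contribution of domain 13, which strengthens IGF2 binding, and that the precursor extensions, particularly if glycosylated, might meet neighbouring domains in the whole receptor. This could reorder proteins separated by only a few-fold, but is less likely to overturn their broad similarity.

You could conclude that mature IGF2 and its three precursors bind domain 11 with similar affinities, ordering them only where the fits clearly separate. You could not place β-glucuronidase last, or anywhere else, as a ligand for the receptor. To rank all five, use full-length receptor or the whole ectodomain from mammalian cells and measure each protein's binding directly, for example by surface plasmon resonance or saturation binding near neutral pH. Include free mannose-6-phosphate, at about 5 mM, to confirm the enzyme's specific binding, and report its affinity as apparent because of multivalency. Keeping IGF2 displacement as the readout would still mislead with the whole receptor, because the two ligands occupy different sites.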